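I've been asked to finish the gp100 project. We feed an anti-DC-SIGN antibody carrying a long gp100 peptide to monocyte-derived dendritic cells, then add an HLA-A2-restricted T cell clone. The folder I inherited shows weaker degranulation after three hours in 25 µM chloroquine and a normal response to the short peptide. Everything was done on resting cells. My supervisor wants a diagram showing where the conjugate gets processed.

I'm tempted to draw an endosome, but what does that control exclude? A generous dose of short peptide could saturate the clone even on cells with fewer HLA-A2 molecules, while the trickle from the conjugate would suffer. This chloroquine exposure can lower HLA-A2 and leave the control looking fine. The evidence is slim, and such a loss might explain almost none of our inhibition or all of it.

So my first job is staining HLA-A2 after every drug, at the assay's dose, duration and activation state. Donor by donor, I'll subtract background and divide treated fluorescence by vehicle fluorescence. I'll also dilute the short peptide until it matches the conjugate's response and repeat the drug comparison there.

If both checks hold up, I can largely drop this worry. If staining falls, I can only write that presentation is chloroquine-sensitive, with processing and HLA-A2 availability unresolved. That also describes the unstained experiments in the folder, however well the donors agree. Bafilomycin would need the same checks.

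For the diagram, I need drugs that leave HLA-A2 and viability intact. I'll try 0.25 µM epoxomicin, 10 µM MG132 and 5 µM cathepsin S inhibitor, each from 30 minutes before the three-hour pulse until its end. If both proteasome inhibitors reduce presentation, I'll confirm the cytosolic route by blocking TAP.

I may need two diagrams, since TLR4 signaling can make the same conjugate proteasome-dependent. That isn't established for ours, so I'll run everything with and without 100 ng/ml LPS, added with antigen. Adding it the night before could remove most of the DC-SIGN I'm targeting.

Finally, reversible inhibition can fade after washing. I'll start coculture promptly and read CD107a/b at 45 minutes, keeping parallel wells for overnight interferon-γ, which may show an LPS boost that the early reading misses.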